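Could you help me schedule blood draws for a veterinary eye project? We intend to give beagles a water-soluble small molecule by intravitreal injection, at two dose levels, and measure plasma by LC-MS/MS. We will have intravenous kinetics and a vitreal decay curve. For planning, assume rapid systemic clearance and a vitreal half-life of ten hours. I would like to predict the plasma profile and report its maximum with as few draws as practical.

Spend your extra draws on a one-dose pilot, and economize afterward. The standard model moves drug directly from vitreous to blood, and it can put the maximum much too early. For THR-687 in rabbits and minipigs, it predicts around two hours, while the real peak takes half a day to a day. Findings differ across labs and compounds, though. Conbercept, a large molecule, peaks well within one vitreal half-life in rabbits, so you need your own compound's timing in dogs.

First, calculate k1 = ln(2)/10, or about 0.069 per hour, and set the systemic rates from your intravenous data.

Second, simulate direct transfer. The vitreal amount A starts at the total injected dose and follows dA/dt = −k1·A, with k1·A entering the central compartment.

Third, simulate slow transit. Add an initially empty compartment obeying dB/dt = k1·A − k2·B, and let k2·B enter the central compartment instead. Try k2 between about 0.023 and 0.21 per hour, within threefold of k1, as one scenario rather than a forecast.

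Fourth, run the pilot with close sampling through three vitreal half-lives and a tail to six. You could draw at 0.5, 1, 2, 4, 6, 9, 12, 16, 20, 24, 30, 45 and 60 hours. Should the half-hour sample be highest, collect earlier ones before choosing a model.

Finally, plot the direct prediction over the measurements and compare the rise, peak and tail. Agreement in total area settles nothing, because delay leaves it unchanged when clearance is linear and the whole dose is absorbed.

If the shapes agree, trim your schedule using the direct model. If the dogs peak clearly later, hold k1 and the systemic rates fixed and fit k2, sharing one value across both doses once you have them. Fit central volume too if it is poorly determined. Recheck the shape, then keep the draws that bracket the observed maximum and define the tail.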